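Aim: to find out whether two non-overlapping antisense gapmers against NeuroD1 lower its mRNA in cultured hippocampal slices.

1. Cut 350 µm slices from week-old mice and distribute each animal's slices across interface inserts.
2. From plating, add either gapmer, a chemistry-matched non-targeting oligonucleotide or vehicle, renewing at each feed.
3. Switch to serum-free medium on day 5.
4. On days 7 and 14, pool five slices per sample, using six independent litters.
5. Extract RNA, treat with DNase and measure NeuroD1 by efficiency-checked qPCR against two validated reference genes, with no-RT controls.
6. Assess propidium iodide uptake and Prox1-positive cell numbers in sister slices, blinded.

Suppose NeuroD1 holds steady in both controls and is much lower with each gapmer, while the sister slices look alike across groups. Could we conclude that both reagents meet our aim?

A fall in NeuroD1 mRNA in whole slices could mean either less transcript per cell or fewer cells expressing it. That matters here because NeuroD1 is abundant in developing granule cells and supports their survival. Substantial loss of those cells should, however, show up in the Prox1 counts, even if propidium iodide missed an earlier wave of death. Similar sister slices therefore make depletion an unlikely explanation for a large decrease. A subtler shift in maturation remains possible, but it could itself follow from knockdown, and your aim does not require separating those effects.

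Time in culture and the switch to serum-free medium could also change NeuroD1 expression or oligonucleotide uptake. All groups share that schedule and come from the same animals, and you are supposing that both controls hold steady. The chemistry-matched control addresses general backbone effects, while two non-overlapping sequences are unlikely to produce the same result through unrelated off-target activity. Validated reference genes make a shifting denominator unlikely, and DNase with no-RT controls covers genomic DNA.

One thing the non-targeting control cannot reproduce is gapmer carried through extraction and binding NeuroD1 sequence during reverse transcription or PCR. This could exaggerate knockdown, particularly if its binding site lies within the amplicon. To explain your whole result, though, both gapmers would have to survive purification and DNase treatment in sufficient amounts and interfere strongly with the same assay from separate sites. Nothing you describe points to that. Incomplete penetration into the slices would tend to understate the effect, so it would not undermine a positive finding.

On those results, I would be fairly confident in concluding that both gapmers lower NeuroD1 mRNA in these cultured slices, and I would go ahead as planned. The remaining risk that cell loss or an assay artefact accounts for the decrease looks small. That conclusion concerns the transcript at the times sampled, which is exactly what you set out to test.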